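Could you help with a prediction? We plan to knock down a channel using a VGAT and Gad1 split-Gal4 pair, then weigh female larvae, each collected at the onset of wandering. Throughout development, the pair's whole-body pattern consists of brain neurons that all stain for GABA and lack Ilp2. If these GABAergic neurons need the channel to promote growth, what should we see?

Many would worry that delayed larvae merely look small, but collecting by stage takes care of that.

You are also letting a driver stand for a cell class, which goes wrong when it contains unrecognised cells that supply the phenotype. The ordinary VGAT-Gal4 and Gad1-Gal4 lines have this weakness. Their larval patterns differ and are only partly GABA-positive, and the former includes growth-regulating insulin-producing cells. With those lines, you would have to test and subtract the insulin cells even if insulin signalling seemed intact.

Your cells, though, are independently identified across development. All contain GABA and none contains Ilp2, leaving no hidden population to take the credit. On your hypothesis, effective knockdown should give lighter larvae than the driver-only and RNAi-only controls. Go ahead, and read that outcome as a requirement in these GABAergic neurons.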